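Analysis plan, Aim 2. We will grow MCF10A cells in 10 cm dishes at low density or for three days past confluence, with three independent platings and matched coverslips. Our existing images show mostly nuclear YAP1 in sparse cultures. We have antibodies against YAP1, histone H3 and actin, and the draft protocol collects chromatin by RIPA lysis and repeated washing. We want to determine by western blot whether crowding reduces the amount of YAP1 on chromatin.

Ordinary fractionation, checked against immunofluorescence, will serve for nuclear-versus-cytoplasmic localization. The chromatin endpoint requires crosslinking before lysis, because RIPA can strip YAP1 and hide a density effect while H3 stays put. We will use DSP, a cell-permeable, cleavable protein crosslinker.

Each dish will be processed as follows, without reducing agents until step 6.

1. Rinse off medium, whose amines consume DSP. Incubate for 30 minutes at room temperature in 6 mL PBS with 1 mM DSP, freshly diluted from DMSO.
2. Quench for 15 minutes with 180 µL of 1 M Tris pH 8.0, then rinse three times with PBS.
3. Lyse in 400 µL of 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate, 0.1% SDS and 6 M guanidine hydrochloride, plus protease inhibitors and RNase.
4. Centrifuge at 15,000 × g for 10 minutes at 4°C.
5. Rinse the pellet five times with 400 µL PBS to remove guanidine, which precipitates SDS. Resuspend in PBS and collect at 10,000 × g for 2 minutes.
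6. Sonicate briefly in LDS sample buffer with DTT, heat at 70°C for 10 minutes, and blot equal cell equivalents.

We will compare densities within each plating, requiring H3 retention and actin depletion.

Because insolubility does not establish binding, duplicate unreduced pellets will be briefly sonicated in 100 µL guanidine-free lysis buffer and digested with micrococcal nuclease and 2 mM CaCl₂ for 30 minutes at 37°C, with enzyme titrated by DNA release. After 30 minutes at 20,000 × g, we will blot both fractions, expecting roughly half the YAP1 to be released. H3 stays pelleted and will be checked there.

Washout varies between laboratories for unknown reasons, and support for DSP is mainly qualitative. Every plating will therefore include dishes without DSP, and we will compare the trend with the coverslips.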